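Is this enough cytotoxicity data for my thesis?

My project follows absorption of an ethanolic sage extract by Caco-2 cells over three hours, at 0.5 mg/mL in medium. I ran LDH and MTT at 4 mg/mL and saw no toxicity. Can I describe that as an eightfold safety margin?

No. Membrane damage can peak at intermediate doses and vanish where an extract precipitates, while three-hour MTT still looks healthy. Whether sage does this needs testing. Assay LDH across doublings from 0.0625 to 4 mg/mL, including your 0.5, with ethanol matched. Scale the readings so that vehicle is 0% and complete lysis is 100%. Your dose passes only if it and every lower dose stay within 10%. Check solubility by briefly spinning cell-free mixtures: losing a larger share of 370 nm absorbance at higher doses indicates precipitation.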